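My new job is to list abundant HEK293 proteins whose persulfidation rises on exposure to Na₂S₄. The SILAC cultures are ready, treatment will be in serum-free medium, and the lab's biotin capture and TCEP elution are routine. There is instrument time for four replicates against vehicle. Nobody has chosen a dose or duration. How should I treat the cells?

The obvious choice is one short pulse, though that can disappoint when a donor must be transformed before it reacts. Half an hour of NaSH or Na₂S can leave HEK293 sites almost unchanged, probably because sulfide needs an oxidation step. Reports from other cells are mixed, so with those salts I'd run a pilot beside polysulfide.

But my donor is itself a polysulfide. It already carries sulfur that transfers to reduced thiols, and a short exposure raises most quantified sites in these cells and this medium. I have no reason to lengthen it.

I'll use 200 μM for 30 minutes, quench with trichloroacetic acid, and run the four replicates with label swaps. As usual, I'll normalize to non-cysteine input peptides and look for increases of at least 1.3-fold with p ≤ 0.05.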